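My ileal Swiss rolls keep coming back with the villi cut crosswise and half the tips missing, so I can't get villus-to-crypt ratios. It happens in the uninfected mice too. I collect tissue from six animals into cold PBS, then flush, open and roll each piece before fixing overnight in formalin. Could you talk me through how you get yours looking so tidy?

My best bet is that the tissue waits too long in PBS. Ileal villus tips start deteriorating within minutes, even in the cold, and then rub off during flushing and rolling. The crosswise villi are probably a separate problem, from soft villi being pushed over or the roll sitting tilted in the block. I'd do it this way:

1. Finish one mouse before euthanizing the next, aiming for fixative within five minutes.
2. Take the last 6 to 8 cm of ileum, holding only the ends, and trim off the mesentery so it lies straight.
3. In a hood, flush gently with about 5 mL of 10% neutral buffered formalin. Alternatively, 50% ethanol with 5% acetic acid firms the tissue almost immediately and makes rolling easier.
4. Open along the mesenteric border with ball-tipped scissors and lay it mucosa up on a wet surface, without wiping it.
5. Roll loosely around a toothpick, mucosa inward, keeping the edges level. Slide it off and secure it with a fine pin.
6. Fix for about 24 hours in 20 volumes of formalin, using a deep cassette so nothing is squashed, then transfer to 70% ethanol.
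7. Have it embedded with the spiral flat to the cutting face, and cut at 4 to 5 microns from near mid-width, since the edges curl.

Before using more mice, compare slides from the first and last animals collected. If the tissue that waited longest looks worst, delay is the culprit. If all are equally torn but otherwise well preserved, suspect forceful flushing or handling. Also request deeper levels from existing blocks, re-embedding any with an incomplete spiral, as that may rescue the orientation.

Even good rolls are only well oriented in patches, and ten intact villus-crypt pairs per mouse is a usual target. If you still can't get that, fix unopened ileum and embed several 3 to 4 mm rings on end, which is often easier for measurements.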